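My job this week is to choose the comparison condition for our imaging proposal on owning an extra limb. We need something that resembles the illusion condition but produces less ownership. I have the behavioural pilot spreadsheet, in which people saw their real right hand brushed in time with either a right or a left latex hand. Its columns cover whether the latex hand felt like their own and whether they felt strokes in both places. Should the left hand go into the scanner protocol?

Ordinarily I would choose by the drop in total rating, but that could make me discard a useful control. A left hand may preserve the feeling of strokes in both places while reducing ownership, leaving the totals deceptively close.

I will instead compute each person's right-minus-left ownership difference and test the mean against zero. A convincing drop earns the left hand its place. I will estimate the touch difference separately, since there is little evidence yet that it is negligible. Similar touch would actually help us, because the imaging contrast would then reflect ownership more specifically.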